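**Measuring TRBC2 usage in human αβ T cells by flow cytometry**

Anti-TRBC2 stains are not interchangeable. With indirect staining of healthy T cells, expect clone JX1.1 to score nearly two-thirds as TRBC2+. SAM.2 separates the populations less well and scores fewer, sometimes little over a third, and KFN scores fewer still. Taking the positive gate at face value can therefore undercount TRBC2 usage. This ranking rests on limited evidence, and results differ between labs, so check your own reagent.

**Why counts differ**

The lower-scoring clones stain known TRBC2+ cell lines more dimly, so one possible explanation is that they bind too weakly to reveal every positive cell. Another is that staining conditions suit some clones better. JX1.1's high affinity is not required: directly conjugated KFNM, a KFN variant with SAM.2-like affinity, can separate cells clearly. Whether conjugation explains this is unknown.

**What does not fix it**

Fluorescence-minus-one controls show background and cannot reveal missed positives. Normalizing to single-positive cells leaves bias. If a sample is 33% TRBC1+ and 63% TRBC2+, but only 40% stains for TRBC2, normalizing gives 55% instead of 66%.

**What to do**

1. Co-stain with anti-TRBC2 and anti-TRBC1 (JOVI.1), and gate live, single CD3+TCRγδ− cells. Confirm that other antibodies do not weaken JOVI.1 and that each secondary recognizes only its own primary.
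2. Validate on several healthy donors. Nearly all healthy αβ T cells carry one chain, so look for two distinct clusters with few double negatives or double positives. A plausible ratio alone does not validate the stain.
3. If healthy cells show many double negatives while TRBC1 resolves cleanly, suspect missed TRBC2+ cells. Compare reagents and use whichever separates best; JX1.1 leaves only a few percent unassigned. If you cannot switch, try titrating and recheck.
4. Report TRBC2+ cells out of all αβ T cells, keeping double negatives in the denominator.

Dual staining matters most in patient samples. In some clinical panels, TRBC1 alone gives spurious dim subsets in roughly a quarter of specimens, including some without T cell cancer; dual staining resolves these. Some T cell tumors stain for neither chain, so TRBC1-negative does not always mean TRBC2+.

**Limits**

It is not established whether titrated, directly conjugated SAM.2 undercounts, or whether the clone ranking holds in whole blood or patient samples. Validate in those settings too.

**The decision**

Count directly with a validated dual stain. Without one, estimate TRBC2 usage from the TRBC1-negative fraction of αβ T cells only for healthy cells with two clean TRBC1 peaks, and report it as inferred.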